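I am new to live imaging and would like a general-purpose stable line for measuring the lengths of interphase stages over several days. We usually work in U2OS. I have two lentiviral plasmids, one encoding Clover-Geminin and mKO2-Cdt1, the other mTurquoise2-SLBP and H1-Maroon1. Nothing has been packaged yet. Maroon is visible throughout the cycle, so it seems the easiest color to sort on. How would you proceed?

Your most useful step comes before packaging: cut out H1-Maroon1. U2OS cells that stably express it from a lentivirus can proliferate poorly, so a Maroon sort risks altering the very durations you want. Geminin, Cdt1 and SLBP cover all of interphase without it.

After checking the map, digest the SLBP plasmid with EcoRI, purify the backbone, close it by ligation and sequence across the join. You will now lack a constant color, so use the MluI sites to give this vector neomycin resistance and the other hygromycin resistance. Make each virus separately and apply both. Select for four to seven days, starting around 200 µg/mL G418 and 150 µg/mL hygromycin and adjusting by kill curve.

Next, sort an asynchronous culture, following the loop that Geminin and SLBP trace. Cycling G1 cells show low Geminin, moderate SLBP and modest Cdt1. Leave behind those with the very highest Cdt1 and SLBP, because many have stopped cycling. Freeze stocks promptly.

Support for the histone effect is limited, and its size is uncertain, so grow your finished line beside its parent and compare doubling times.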